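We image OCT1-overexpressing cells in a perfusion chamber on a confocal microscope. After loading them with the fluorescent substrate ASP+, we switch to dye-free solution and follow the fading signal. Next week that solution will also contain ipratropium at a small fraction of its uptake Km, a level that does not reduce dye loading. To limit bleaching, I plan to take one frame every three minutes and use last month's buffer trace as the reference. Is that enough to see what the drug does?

Image at zero and every ten seconds initially, continuing less often to ten minutes, with same-day buffer and empty-vector chambers. Normalize to starting fluorescence, correct for bleaching, and divide treated by buffer traces. A second OCT1 substrate can slow export, possibly from inside, and roughly double retention before your first three-minute frame. Being below Km and sparing dye uptake do not guarantee a small effect. That magnitude is unverified for your pair, which could also speed release or do nothing, so confirm any gap by measuring dye in cell extracts.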